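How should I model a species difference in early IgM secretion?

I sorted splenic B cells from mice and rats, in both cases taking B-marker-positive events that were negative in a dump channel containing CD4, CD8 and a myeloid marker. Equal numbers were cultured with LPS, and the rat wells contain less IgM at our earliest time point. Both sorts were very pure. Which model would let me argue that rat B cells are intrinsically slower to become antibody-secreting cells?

Any model of these wells risks reporting a difference in sorting as a difference between species. Mouse marginal zone (MZ) B cells lack CD4 and pass your dump gate. Most rat MZ B cells express it, and nearly half are about as bright as CD4 T cells, so you may have discarded half or more while keeping the follicular cells. MZ cells respond especially quickly to LPS, and their absence alone could lower early IgM.

That loss is inferred from staining, so check its size first. Stain unseparated rat splenocytes with CD4 in its own channel, gate IgM-high, IgD-low B cells, and see how many your exclusion would reject.

Next, sort again without CD4, dumping rat cells on CD3 and CD11b/c and selecting on CD45RA. Calculate recovery for each subset as its absolute output count divided by its input count.

For a claim about intrinsic speed, culture MZ and follicular cells separately and compare species within each subset. Rescaling your existing values will not suffice, because the surviving rat MZ cells are probably skewed toward CD4-low cells.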